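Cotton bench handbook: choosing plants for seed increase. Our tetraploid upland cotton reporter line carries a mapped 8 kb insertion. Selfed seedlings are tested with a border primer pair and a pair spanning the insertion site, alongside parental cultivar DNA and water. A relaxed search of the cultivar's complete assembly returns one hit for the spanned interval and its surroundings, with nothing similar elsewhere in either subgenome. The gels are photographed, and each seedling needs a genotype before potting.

Score this line directly from the gels.

1. Check whether the site has close copies. In polyploids, spanning primers can amplify a homeolog once an insertion interrupts both true targets, so homozygotes appear hemizygous. Detecting that requires sequencing the band from the seedlings themselves. Here the search found no related template, so the extra sequencing is unnecessary.
2. Read the controls. The parental cultivar should give only the spanning band and water should give nothing, showing that the spanning reaction works and the reagents are clean.
3. Record a spanning band alone as wild type, because only the intact allele was detected.
4. Record both bands as hemizygous, because the spanning product at this site represents an intact allele.
5. Record a border band alone as homozygous, because both interrupted copies are too long to amplify.
6. Repeat samples with neither band, since the DNA or a reaction has probably failed.
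7. Pot the homozygotes for seed. Under normal segregation, expect them to make up about a quarter of the family.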